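Normalisation creates false effects when the reference and the signal respond unequally. In one mass spectrometric assay, chlorine is detected by reaction with lead-bearing ions. Phosphorus removes many of these ions but lowers the chlorine signal proportionally less, probably because the resulting lead phosphate ions also react. Correcting for the loss makes chlorine read high.

Likewise, the drug CHIR99021 can reduce the amount of the enzyme it blocks, GSK3β, by an unknown route. Expressing phosphorylated enzyme as a share of the total may then suggest an increase that never occurred. Both denominators drop further than their numerators.

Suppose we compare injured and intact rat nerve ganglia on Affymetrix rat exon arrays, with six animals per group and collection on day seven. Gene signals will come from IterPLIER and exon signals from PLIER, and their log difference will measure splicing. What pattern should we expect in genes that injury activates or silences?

The gene signal is our denominator, equivalent to the lead ions or total enzyme. In human data, IterPLIER reports bigger expression shifts than PLIER reports for exons. If that carries over to rat, as we should suspect, silenced genes will show false inclusion and activated genes false skipping, mimicking an injury splicing programme. Because this mismatch arises in calculation, address it there.

1. Plot the planned splicing index against log gene fold change. A clear downward trend would support the suspicion.
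2. Summarise the raw files with RMA at both exon and gene level.
3. Repeat the plot, which should now show a correlation near zero.
4. Confirm the remaining candidates by RT-PCR.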